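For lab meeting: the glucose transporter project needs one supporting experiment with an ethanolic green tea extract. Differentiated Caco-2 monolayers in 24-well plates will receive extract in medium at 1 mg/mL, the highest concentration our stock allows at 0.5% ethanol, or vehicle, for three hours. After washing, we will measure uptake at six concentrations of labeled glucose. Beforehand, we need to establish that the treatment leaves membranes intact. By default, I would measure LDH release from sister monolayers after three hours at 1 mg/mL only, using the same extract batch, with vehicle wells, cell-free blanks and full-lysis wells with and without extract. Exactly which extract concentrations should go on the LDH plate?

We need this plate to tell us whether three hours at 1 mg/mL makes the monolayers leaky. The six concentrations in the uptake experiment are glucose concentrations, so there is only one extract exposure to validate. Sister monolayers and the same batch reproduce it, and vehicle at 0.5% ethanol accounts for the solvent.

Next we ask whether the extract could change the readout without changing the membranes. Tea polyphenols are colored and can reduce tetrazolium reagents, which could mimic damage, but cell-free blanks with and without extract reveal that background. They can also inhibit or precipitate LDH, which is more worrying because damaged cells would look healthy. Here our paired full-lysis wells do the work. If the extract suppresses the signal from released enzyme, we will see it, and we can express treated release against the maximum measured in extract. That comparison is fairest if the released enzyme spends a similar time in extract, since inactivation may be gradual.

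Would a dilution series add anything? We might get a clean result at 0.1 mg/mL, where interference is weaker, but it would say nothing about integrity at ten times that dose. Lower doses would help us choose a replacement if 1 mg/mL proved toxic, but we have no such result yet, and this is one supporting experiment. Going higher might show a safety margin, but we don't need one, and our stock would force us to raise the ethanol too. The lysis wells already show whether the assay can detect damage.

So we put just two extract concentrations on the plate, zero and 1 mg/mL, both at 0.5% ethanol, with the planned blanks and lysis wells, lysing at the start of the three hours. The remaining risk is that the extract quenches most of the lysis signal, and only in that case would we switch to dye exclusion on washed monolayers.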